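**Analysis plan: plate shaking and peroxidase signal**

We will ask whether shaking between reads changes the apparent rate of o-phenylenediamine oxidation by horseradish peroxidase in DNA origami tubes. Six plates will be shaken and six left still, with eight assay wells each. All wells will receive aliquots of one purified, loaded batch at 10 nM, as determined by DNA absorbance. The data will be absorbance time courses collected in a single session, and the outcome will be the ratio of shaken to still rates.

Wells will be matched by origami concentration. That practice misleads when loaded origami is assumed to equal the same molarity of free enzyme: it can be far less or far more active, with results differing between labs, and activity per mole must then be measured against free conjugate. Here, every well draws on the same loaded batch. Average loading and the enzyme's surroundings within the tubes are common to both arms, so any conversion to free-enzyme equivalents would cancel from the ratio. No such calibration is needed.

1. We will mix the stock gently, measure its DNA absorbance and make one working dilution sufficient for all twelve plates.
2. Plates will be run in six consecutive pairs, each with one shaken and one still plate in random order, so that drift over the session favours neither arm.
3. Substrate, peroxide, buffer, volume, temperature and initial mixing will be identical. Each plate will also carry blanks containing everything except the tubes.
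4. We will fit a straight line to the early, linear portion of each trace, using the same time window in both arms, and subtract that plate's mean blank slope. Wells will be excluded only for recorded dispensing faults or visible bubbles.
5. Corrected slopes will be averaged within each plate. The plate is the unit of analysis because shaking is applied to it as a whole.
6. For each pair, we will take the natural logarithm of the shaken rate divided by the still rate. We will calculate the mean of these six values and its 95% t interval with five degrees of freedom, then exponentiate both.

If the interval excludes one, we will conclude that shaking changes the apparent rate and specify the shaking setting in our protocol. Otherwise, we will report the ratio with its interval and continue reading plates without shaking.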